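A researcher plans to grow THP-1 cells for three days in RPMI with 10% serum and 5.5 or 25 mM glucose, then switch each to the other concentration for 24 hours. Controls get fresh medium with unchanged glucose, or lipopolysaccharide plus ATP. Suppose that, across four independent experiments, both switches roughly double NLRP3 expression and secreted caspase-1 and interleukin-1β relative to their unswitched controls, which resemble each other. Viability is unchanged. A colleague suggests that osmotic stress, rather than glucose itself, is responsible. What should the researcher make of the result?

Let's put a number on the colleague's idea. Going from 5.5 to 25 mM glucose adds about 20 mOsm/kg to a medium of roughly 280 to 290, a change of about 7%. The reverse switch removes the same amount. Both shrinkage and swelling can activate NLRP3, so a response in both directions does not by itself dispose of the suggestion.

But how big a push does that usually take? Osmotic activation generally involves shifts of roughly 100 mOsm/kg or more, several times ours. Even a perfect osmometer would change volume by only about 7% here, and cells correct small disturbances within minutes. Glucose also enters through transporters, which if anything softens the gradient. We would need these cells to be unusually sensitive in both directions to get a doubling over 24 hours. Meanwhile, the glucose concentration itself changes about four-and-a-half-fold, which is a much larger relative change in something the cells sense and metabolise.

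Could we be seeing the effect of feeding, or leakage from dying cells? The unswitched controls also get fresh medium, so handling and new serum are matched. Viability is unchanged, and leakage would not readily explain increased NLRP3 expression. The similar controls also tell us that sustained high glucose is not enough under these conditions.

So we should take the result as evidence that an abrupt change in glucose, in either direction, modestly increases NLRP3 expression and inflammasome output in THP-1 cells. Osmotic stress is an unlikely explanation. If we want to answer the colleague directly, we can repeat the switches with 19.5 mM mannitol in the low-glucose medium, holding osmolality constant, and we should expect the response to persist. That would be useful confirmation, but the glucose reading is reasonable as it stands.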